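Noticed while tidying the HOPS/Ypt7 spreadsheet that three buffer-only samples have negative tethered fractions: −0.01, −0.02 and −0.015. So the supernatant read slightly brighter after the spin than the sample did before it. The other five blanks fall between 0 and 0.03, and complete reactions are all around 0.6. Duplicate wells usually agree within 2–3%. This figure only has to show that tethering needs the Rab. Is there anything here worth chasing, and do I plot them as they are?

There's nothing here worth chasing, and I'll plot them as they are. The tethered fraction is one minus the ratio of two fluorescence readings, so when nothing pellets, ordinary pipetting and reading noise will sometimes make the second reading the brighter one. My duplicates differ by 2–3%, and the most negative blank is only 2% below zero. The eight blanks run from −0.02 to 0.03 and fall on both sides of zero, which is just what I'd expect, and that spread is tiny beside a signal of 0.6.

I won't set the negatives to zero or drop them, since either would push the blank mean up and understate the scatter. There's no need to subtract a background this small either. I'll show the individual points with the mean and SD, start the y axis at about −0.1 and draw a thin line at zero, checking that the plotting software hasn't hidden anything below it.

The legend can say: "Tethered fraction was calculated as one minus the ratio of supernatant fluorescence after centrifugation to total fluorescence before it. Small negative values reflect measurement noise around zero."

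Since the claim is that tethering needs the Rab, the comparison that carries the figure is HOPS without Ypt7 against the complete reaction. I'll put those side by side, with the buffer blanks as the baseline, and give n as independent experiments, averaging duplicate wells first.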